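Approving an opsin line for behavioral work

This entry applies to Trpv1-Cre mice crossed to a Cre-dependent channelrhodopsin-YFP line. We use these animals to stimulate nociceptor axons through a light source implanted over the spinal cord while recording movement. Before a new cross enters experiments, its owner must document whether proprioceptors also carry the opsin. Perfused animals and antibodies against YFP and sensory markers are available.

1. Measure the YFP-positive fraction of parvalbumin/Runx3 neurons separately at T6-T9 and L3-L4. Prenatal Trpv1 expression triggers recombination in some back proprioceptors, a subtype scarce in lumbar ganglia.
2. Look for YFP in spindle and tendon organ endings in erector spinae as well as leg muscle. Gene expression varies with muscle target, so unlabeled leg endings cannot clear the line.
3. Check for YFP/VGLUT1 boutons on ChAT-positive median motor column cells, because illuminating these afferents could excite back motor neurons directly.
4. Do not substitute adult TRPV1 staining, which misses past expression.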